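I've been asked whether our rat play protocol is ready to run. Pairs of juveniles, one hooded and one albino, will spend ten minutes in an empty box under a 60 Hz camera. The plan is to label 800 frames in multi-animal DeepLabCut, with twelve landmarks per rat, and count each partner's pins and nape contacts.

Both measures exist only while two bodies overlap. That is when software that collects parts and then allots them to owners has the least to go on, which probably explains its tendency to leave parts out or exchange them.

A pin could therefore vanish from our record, or be credited to the rat underneath. In mice, multi-animal mode loses points during contact, and more labels hardly help. For rats I can only suspect the same, but that warrants a pilot before I approve this.

Distinguishable mice that stay in view can be tracked more completely by a single-animal project with separate parts for each individual. Our coats should supply the identity cue. I'll set `multianimal=False`, define 24 parts (`hooded_nape`, `albino_nape` and so forth), and keep skeleton links within each rat. Both projects will get the same annotations, rich in wrestling.

On held-out play bouts, I'll divide correct points by all hand-labeled points, and tally misplaced points, wrong parts and wrong identities separately. If the advantage carries over to rats, the single-animal project should score higher, and we'll run that one.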